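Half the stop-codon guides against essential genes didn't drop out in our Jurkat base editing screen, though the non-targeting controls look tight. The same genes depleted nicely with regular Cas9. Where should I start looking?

My best bet is that many of those guides simply aren't making the stop efficiently. Base editor guides vary much more than Cas9 guides, and half failing isn't unusual in a loosely filtered library. Tight non-targeting controls show low noise, but say nothing about editing.

I'd check these in order:

1. The target C may be a poor substrate. For BE3 or BE4, plot depletion against its position and the preceding base. Positions 4 to 8, counting the PAM as 21 to 23, work best, and APOBEC1 favors TC and struggles with GC. Check PAM class too if you used a relaxed-PAM editor. If this separates the failures, filter on it and redesign accordingly.

2. Editor activity may be low or patchy. Suspect this if even well-placed TC guides deplete weakly. Check for silencing by flow for a linked marker or intracellular Cas9, then reselect or sort an active population.

3. The screen may have ended too early. Base editing can take longer to disable every allele, and cells with one intact copy often grow normally. If guides were still falling at harvest, extend to 21 to 28 days at 500 to 1,000 cells per guide. With a constitutive editor, keep a day 14 to 17 pellet to check that the extra time helped, since cells with little editor activity may overtake edited ones from about three weeks.

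4. Some stops may leave functional protein. Look for failures in the last exon, within about 50 bases upstream of the final junction, or in exons that Jurkat skips. Favor constitutive exons in the first half of the coding sequence, away from the start codon.

Do the reanalysis first, then test four failed and two successful guides individually, sequencing the endogenous sites around days 5, 10 and 18. Poor editing throughout implicates the editor, while poor editing only in the failures implicates design. Abundant stops that persist suggest a tolerated truncation. Count actual stop alleles, since C-to-G products and bystander edits inflate total editing.

If too few good guides remain, add splice-donor guides or use a more GC-tolerant deaminase such as evoAPOBEC1.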